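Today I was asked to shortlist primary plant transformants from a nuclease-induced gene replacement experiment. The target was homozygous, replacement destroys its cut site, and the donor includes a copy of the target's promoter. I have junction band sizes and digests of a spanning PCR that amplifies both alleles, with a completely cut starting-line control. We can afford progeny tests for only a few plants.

What I need is replacement that reaches the seed. Would half digestion with a correct junction show that? Often it would not, since this donor can recombine and insert elsewhere, and resistant cells may lie outside the germline. Strong, early cutting is my better prospect, and complete resistance is its likely footprint. So I will list fully resistant, junction-positive plants first, keeping oversized bands because targeting can involve end joining on one side. Half-cut plants come next. With so little evidence behind this order, I will claim nothing until selfing yields replacement homozygotes.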